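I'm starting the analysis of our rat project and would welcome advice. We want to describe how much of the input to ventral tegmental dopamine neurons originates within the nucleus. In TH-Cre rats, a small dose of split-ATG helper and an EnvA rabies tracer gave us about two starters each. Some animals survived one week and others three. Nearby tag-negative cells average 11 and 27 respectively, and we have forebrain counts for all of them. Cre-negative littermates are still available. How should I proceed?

Use those littermates to build two control groups, one for each survival time, with several rats in each. Keep virus batches, doses, coordinates and section sampling unchanged.

The reason is that TVA can escape Cre control even in split-ATG helpers. Pseudotyped tracer then enters nearby neurons whose tag is too faint to stain, and they pass for inputs. With two starters, they may be as numerous as the real local inputs. They also accumulate, so a one-week control could undercorrect your three-week rats. Background figures from mice cannot stand in for your own.

For each time point, count local cells in controls (B), and check that their forebrains are blank. With L as your local count and D as your untouched distant count, estimate (mean L − mean B)/mean D. Avoid logarithms, as corrected values may be zero or negative.

Then calculate (L − Bmax)/D for every rat, using the highest count among its matching controls. Retain rats with L at or below Bmax, describing their local label as indistinguishable from background. Argue for substantial input from within the nucleus only if it survives this test.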